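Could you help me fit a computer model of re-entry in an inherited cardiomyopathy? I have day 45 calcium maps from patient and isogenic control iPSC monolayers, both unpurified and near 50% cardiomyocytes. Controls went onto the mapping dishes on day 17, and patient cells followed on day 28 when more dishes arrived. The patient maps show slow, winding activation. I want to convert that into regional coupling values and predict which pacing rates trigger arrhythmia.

Collect new maps before fitting, because genotype is confounded with age at dissociation. Your controls were moved before the approximate day 20 boundary, while your patient cells were moved after it, when unpurified cardiomyocytes often rebuild a poorly connected network. The model would absorb any such defect as low coupling and could predict arrhythmias caused by the plating schedule. Matching recording age and myocyte content does not remove this, and no statistical adjustment can separate the two causes in these data.

1. Replate both lines on one shared day between 12 and 18, such as day 17, using identical handling.
2. Keep them in those dishes through day 45, which satisfies the 10-day recovery minimum. Retain undissociated wells of each line.
3. Map at 60 and 100 bpm, requiring continuous wavefronts and 1:1 capture in the isogenic controls.
4. Fit the model to the differences that persist. Similar defects in undissociated patient wells would strengthen the case for disease.

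The boundary is not established for every line. Patient sheets replated on days 14, 18 and 24, all mapped on day 45, would show how sensitive yours is.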